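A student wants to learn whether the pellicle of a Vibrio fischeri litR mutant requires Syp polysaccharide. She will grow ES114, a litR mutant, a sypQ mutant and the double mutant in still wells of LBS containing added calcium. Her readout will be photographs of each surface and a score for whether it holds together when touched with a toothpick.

**1. When can a sypQ deletion mislead someone studying LitR?**

It can mislead when nonclumping cells supply reporter measurements meant to describe normal biofilms. In this medium without shaking, loss of LitR raises sypA reporter output about twofold in a sypQ mutant, but only slightly in cells with a complete locus. That kind of work calls for comparing both backgrounds, with their biofilm cells collected and broken open.

**2. Does that concern apply to her experiment?**

No. She is scoring the pellicle itself, with no reporter involved. Her deletion removes the very material whose contribution she wants to know, so any resulting loss of cohesion is the effect she is looking for. Lysing the cultures would add nothing to that answer.

**3. How should she proceed?**

She should start replicate wells at equal densities, leave them undisturbed and score them at the same time. The key comparison is between the litR mutant and the double mutant. If the first forms a cohesive pellicle and the second grows well but cannot, she should conclude that the pellicle needs Syp polysaccharide.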